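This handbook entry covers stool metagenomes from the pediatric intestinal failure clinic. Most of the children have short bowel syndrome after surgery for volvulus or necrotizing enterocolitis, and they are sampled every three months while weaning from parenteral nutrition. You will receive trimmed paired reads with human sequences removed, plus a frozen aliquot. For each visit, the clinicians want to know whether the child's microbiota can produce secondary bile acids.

1. Search all eight Bai proteins, with decoy homologs, using Clostridium scindens, Oscillospiraceae (CAG:103, UBA11811), Dorea AM58-8 and Eubacterium c-25. Narrow panels miss real producers.
2. Initially require two independent fragments at 80% identity over 30 residues. Widen the panel before relaxing this, because loose searches collect baiE-like genes from outside complete operons.
3. Read the results gene by gene. Never accept baiA, baiB, baiCD, baiF and baiH as sufficient, even together. All five can appear in stool nearly devoid of secondary bile acids, probably through related enzymes.
4. Anchor the report on baiE. Write "positive" when baiG or baiI accompanies it, checking for the other five too. Write "negative" when none of these three appears.
5. Otherwise write "uncertain" and examine the alignments. If pressed, go by baiE, since producers can lack either supporting gene.
6. Qualify shallow negatives, because baiE is short and easily missed.
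7. Assay deoxycholic and lithocholic acids in selected aliquots, especially those with unsupported baiE. These rules come from few patients and need local confirmation.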